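Anyone used to making blood from human stem cells would assume that day twelve is a sensible harvest for dog cells too. Yet in attached dog aggregates, progenitors appear around days six to seven and can vanish by nine, even as floating cells accumulate. Why they come so early is unknown.

My other reading concerns gels containing bone precursors, mineralized and placed under mouse skin. Without a bone-inducing protein, their mineral can disappear by about five weeks, possibly because retained growth factors support it only briefly. In both cases, an empty late sample conceals something that really was present.

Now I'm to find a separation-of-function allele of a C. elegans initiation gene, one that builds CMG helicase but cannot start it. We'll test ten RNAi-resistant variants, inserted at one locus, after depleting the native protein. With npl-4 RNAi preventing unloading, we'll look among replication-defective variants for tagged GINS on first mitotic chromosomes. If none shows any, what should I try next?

Making more variants is tempting, but I'd again be seeking an intermediate well after it forms, with no assurance that it lasts. Unfired CMG is my progenitor or mineral, and mitosis is my late sample. The resemblance is only in timing. Still, SLD-2 depletion delays activation and leaves little mitotic CMG, perhaps because idle complexes fall apart. This screen could discard exactly the allele I want.

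Blank mitotic chromosomes wouldn't show that the variants fail at assembly, so I should re-examine the same ten. I'll omit npl-4 RNAi and film GINS and histone in the female pronucleus, starting as meiosis II ends. Both kinds of failure keep the chromosomes condensed longer, making bound protein visible. Untreated, dnsn-1 RNAi and mcm-10 deletion embryos will define normal, assembly-defective and activation-delayed behaviour. Variants lacking chromosomal GINS, despite normal licensing and nuclear GINS, fail at assembly. Those with delayed decondensation and persistent GINS are my candidates, to be checked for bound CDC-45 and reduced early EdU incorporation.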